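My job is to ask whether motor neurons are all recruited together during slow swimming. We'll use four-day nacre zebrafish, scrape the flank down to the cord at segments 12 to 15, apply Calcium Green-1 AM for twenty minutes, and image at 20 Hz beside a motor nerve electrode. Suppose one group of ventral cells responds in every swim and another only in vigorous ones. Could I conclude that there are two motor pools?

I'd be naming these cells by how the dye got to them, while changing how it gets there. An indiscriminate label becomes selective if only one population extends into the place where it is applied. Take away the surrounding tissue and the neighbors are exposed too, while the extensions themselves may be severed.

Motor neurons probably collect this dye through their axons in the muscle. Scraping could therefore lose some of them and load interneurons directly. Some interneurons are ventral and fire with swimming, so neither position nor timing would rescue me. My two pools might be one motor population and one premotor population. Twenty minutes might also leave real motor neurons so dim that I'd detect only their largest responses. These risks are unmeasured, but I couldn't draw the conclusion.

The scraping is unnecessary, since skinning alone lets the dye label most local motor neurons, with little sensory loading. I'll peel both sides under 0.02% tricaine, leave the muscle whole, and give it a full hour in 50 µg/mL dye, shielded from light, before washing. The electrode can record at a cleft between muscle blocks. To check identity, I'll load Rhod-2 AM identically in larvae with GFP-marked motor neurons, expecting dye in about 84% of GFP cells and no GFP in about 5% of dyed cells. Calcium Green is only assumed to match, so if either group proves to be a mere handful of cells, I'll identify it genetically.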